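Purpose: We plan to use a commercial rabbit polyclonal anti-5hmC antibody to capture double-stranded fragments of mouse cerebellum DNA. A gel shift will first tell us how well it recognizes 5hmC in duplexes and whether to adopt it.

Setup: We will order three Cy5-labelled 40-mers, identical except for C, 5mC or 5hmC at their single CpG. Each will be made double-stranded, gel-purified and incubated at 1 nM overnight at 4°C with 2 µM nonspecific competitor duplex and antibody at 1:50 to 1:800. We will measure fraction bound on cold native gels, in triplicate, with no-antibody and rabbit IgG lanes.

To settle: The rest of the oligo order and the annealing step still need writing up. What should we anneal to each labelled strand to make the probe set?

A CpG has a cytosine on each strand, so the complement we order sets half of the site the antibody sees. One unmodified complement would be cheapest and would give three duplexes differing at a single base. However, it would test 5hmC only opposite plain C, and we would be trusting that result to represent cerebellum DNA.

The way the mark arises gives us reason to doubt that. TET enzymes make 5hmC from 5mC, usually at CpGs methylated on both strands. Oxidizing one side leaves 5hmC across from 5mC, and oxidizing both gives symmetric 5hmC. Replication would supply an unmodified partner, but most cerebellar cells have stopped dividing. We therefore expect much of our target to have a modified opposite strand.

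Would the antibody care? Both groups sit close together in the major groove, so a neighbouring methyl could obstruct binding, while a second hydroxymethyl could help or hinder it. If the antibody instead catches the base during brief duplex opening, the partner might matter little. We cannot predict which, and could adopt or reject the antibody on an unrepresentative probe. Likewise, a hemimethylated control could understate binding to fully methylated CpGs, the main potential source of false capture.

Leftover labelled single strand could exaggerate binding, but gel purification should remove it, and the no-antibody lanes would show any that remained. A 40-mer should stay paired at 1 nM and 4°C in ordinary binding salt, and the competitor and IgG lanes already cover general stickiness.

We will order three unlabelled, full-length complements carrying C, 5mC or 5hmC at the CpG. The labelled C strand gets the C complement, the labelled 5mC strand gets the 5mC complement, and the labelled 5hmC strand gets each of the three separately. We will anneal with a slight excess of complement, cooling slowly from 95°C, and purify as planned. We are fairly confident these five duplexes will give a fair test, with adoption resting mainly on how well 5hmC opposite 5mC or 5hmC is distinguished from symmetric 5mC.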